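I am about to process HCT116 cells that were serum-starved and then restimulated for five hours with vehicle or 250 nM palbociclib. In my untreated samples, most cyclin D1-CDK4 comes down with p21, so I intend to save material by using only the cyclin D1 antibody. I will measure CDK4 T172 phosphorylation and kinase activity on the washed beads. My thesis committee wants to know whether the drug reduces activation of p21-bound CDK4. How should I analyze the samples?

Add a p21 immunoprecipitation, because the cyclin D1 beads alone cannot answer that question. The overlap you saw in untreated cells need not survive treatment. After palbociclib, active cyclin D1-CDK4 appears to be free of p21, and your antibody collects it regardless. Washing also removes the inhibitor. You should therefore expect both measurements to stay up with anti-cyclin D1 and to drop with anti-p21, even when the drug is working well.

First, confirm with a DNA-labeling time course that five hours falls within G1. Blot whole lysates for pRb phospho-T826 and total pRb, and use their ratio across a dose series to establish that 250 nM is effective.

Next, split every lysate three ways for antibodies against p21, cyclin D1 and cyclin D3. Assay each pellet for kinase activity and blot it for CDK4, cyclin and p21. Separate the CDK4 forms in two dimensions and identify the most acidic spot, which carries phospho-T172. Calculate that spot's share of all CDK4, along with activity per unit of CDK4. List the amount of CDK4 recovered beside these values so that movement between pools stays visible.

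Then run two checks. Roscovitine, present for the whole stimulation, should lower cyclin-bound T172 phosphorylation in these p21-expressing cells, proving that the assay can register a decrease. Clearing p21 from treated lysate before a cyclin D1 precipitation should leave the active kinase behind for that second antibody to capture.

Answer your committee from the p21 pellet, noting that inhibitors of CDK2 or CDK7 can give the same decrease. Use cellular pRb as your evidence of inhibition, and do not increase the dose because the cyclin pellets remain active.

The redistribution is inferred from qualitative blots in a single line, so the depletion check matters. Do not assume the same behavior with longer treatment, other drugs, little p21 or overexpression.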